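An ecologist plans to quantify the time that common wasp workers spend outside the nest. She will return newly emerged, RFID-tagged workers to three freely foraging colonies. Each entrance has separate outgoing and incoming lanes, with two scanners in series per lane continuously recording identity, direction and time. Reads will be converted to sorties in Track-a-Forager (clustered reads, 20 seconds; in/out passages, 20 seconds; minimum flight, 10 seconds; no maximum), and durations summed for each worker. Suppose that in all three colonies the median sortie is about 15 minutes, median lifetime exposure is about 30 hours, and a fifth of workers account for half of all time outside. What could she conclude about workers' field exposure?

Let's draw one wasp's record as out, in, out, in. If we lose the middle two events, two trips become one, and with no maximum duration that false absence stays in the sum. But we have separate lanes and two scanners in each. Losing only a return leaves two consecutive exits, which is recognizably incomplete. An invisible merger needs both the return and the next exit to vanish, meaning four missed reads.

How much could that add? Thirty hours is on the order of 120 typical sorties. If, as a rough illustration, 5% of passages vanished independently, only 0.25% of nest visits would be swallowed, or less than one per typical worker. Most would add minutes. A swallowed night would add hours, but to few workers. Our top fifth averages four times the exposure of the rest, so manufacturing that pattern would take tens of false hours each. That is unlikely, and a maximum cutoff would itself discard real overnight absences.

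We can also lose time through discarded incomplete trips, including the final one from which a wasp never returns. That makes totals somewhat conservative, but modest losses would not create a fourfold contrast. The 10- and 20-second filters act on intervals tiny beside a 15-minute sortie, so they should remove little time.

She can therefore conclude that a typical tracked worker spends about 30 recorded hours outside over her life, in sorties typically lasting a quarter of an hour, and that exposure is markedly unequal in all three colonies, with a fifth of workers bearing half of it. We should call this time outside the nest, since it includes resting and orientation as well as foraging, and a large total can reflect a longer career as well as busier days.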